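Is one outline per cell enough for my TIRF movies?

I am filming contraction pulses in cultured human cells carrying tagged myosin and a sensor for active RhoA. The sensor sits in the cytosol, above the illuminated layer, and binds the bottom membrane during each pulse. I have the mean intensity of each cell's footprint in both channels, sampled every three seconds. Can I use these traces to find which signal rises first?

TIRF signal rises when fluorescent molecules enter the thin illuminated layer beside the coverslip. A footprint mean hides pulses when molecules merely move sideways within that layer, because gains cancel losses. Your sensor arrives from above and adds to the total, so yes, use your traces.

Correct them for bleaching, divide each by its mean, and find the lag τ that maximizes corr[myosin(t), sensor(t + τ)]. A negative lag means that the sensor comes first. Do this for each cell and report the spread.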